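A fungal geneticist would naturally assume that one protective sugar is as good as another. I read that wall-free Ilyonectria cells can be given new DNA in mannitol, but hardly at all in the same concentration of sorbitol. The cause is unknown. Anyone using only sorbitol might declare the fungus untransformable.

Physiologists make a similar assumption when they replace glucose with sorbitol around isolated lymph vessels. The vessels contract less often, possibly because they metabolise it, so even the control is sluggish. In each case, an effect of the surrounding solution passes for a property of the specimen.

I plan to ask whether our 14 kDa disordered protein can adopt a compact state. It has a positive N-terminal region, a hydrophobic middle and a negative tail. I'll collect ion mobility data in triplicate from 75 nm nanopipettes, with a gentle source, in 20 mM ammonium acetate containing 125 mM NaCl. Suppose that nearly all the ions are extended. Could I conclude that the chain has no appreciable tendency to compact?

My NaCl sits where their sorbitol does, plentiful, unvaried and presumed passive. I needn't guess at its mechanism, since salt screens the attraction between positive and negative regions. It can almost eliminate compact ions of a protein like this, so I would be calling a tendency absent after suppressing it myself. I could describe the result only for that solution.

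I can't argue that sodium would favour compact ions, either. Screening in solution outweighs compaction by adducts, and the sprayed ions retain the shift to extension and higher charge. Nor can I just substitute, as those workers do with mannitol, because concentrated ammonium acetate also expands the chain. I'll look for the compact state in 20 mM ammonium acetate alone, then add NaCl back, summing all charge states by intensity. Alongside it I'll run a folded protein of similar mass, which should not expand.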